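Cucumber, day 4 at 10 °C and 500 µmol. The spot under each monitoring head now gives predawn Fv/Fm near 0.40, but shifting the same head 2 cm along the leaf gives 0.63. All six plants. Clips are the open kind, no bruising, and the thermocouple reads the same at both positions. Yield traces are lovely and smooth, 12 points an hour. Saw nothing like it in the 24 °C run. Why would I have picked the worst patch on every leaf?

You almost certainly didn't pick bad patches: the heads are probably creating them with their saturating pulses. Twelve an hour round the clock is 288 a day, or over 1,100 on the same spot in four days. They add little to the daily light, but can still inhibit a chilled leaf. The likely reason is that each pulse briefly overloads electron transport. At 24 °C repair keeps up, but at 10 °C both repair and carbon fixation slow sharply, and cucumber is very chilling sensitive. The damage accumulates gradually, so the traces still look smooth.

The other candidate is measuring or actinic light left on between readings, which you can check in the program and by looking at the heads at night. Getting 0.63 with the same head at the same temperature argues against a calibration or thermal problem.

Here is what I'd do:

1. Move each head to fresh tissue, mark the old spot and record a new predawn value.
2. Leave three heads at 12 pulses an hour and set three to hourly by day plus one predawn. After two or three days, compare each spot with its unmonitored neighbour. A gap that reopens mainly at the high rate confirms the cause. Equal gaps point to the measuring light or clip, and a clip fitted with its head off will separate those.
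3. For the next run, pulse every 60 minutes by day and once before dawn. Use the weakest, shortest pulse that reaches a plateau, starting around 3,000 to 4,000 µmol for 0.6 s, and keep the measuring light low or off between readings.
4. The safe rate for cucumber is uncertain, so check a fresh neighbouring spot each dawn, aiming for agreement within about 0.03. If a gap persists, fall back to predawn readings only or rotate among spots.

Treat 0.63 as your better estimate for day 4. It still shows real chilling photoinhibition against a healthy value near 0.8, so take predawn readings from several untouched spots on every plant while this run is going. Don't use the existing cold traces as the leaf's response or subtract a fixed offset, because the error probably grew over time. Keep the marked patches out of any tissue sampling too.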